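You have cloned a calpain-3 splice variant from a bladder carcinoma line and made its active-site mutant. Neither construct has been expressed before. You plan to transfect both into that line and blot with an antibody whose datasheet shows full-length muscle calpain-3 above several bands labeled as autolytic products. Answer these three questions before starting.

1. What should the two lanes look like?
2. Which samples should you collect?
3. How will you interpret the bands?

1. Most people first draw a fragmented wild type beside an intact mutant. That assumes self-cleavage dominates, which the datasheet cannot establish for your variant or cells. Splicing may alter autolysis, and the mutant retains sites that other proteases can cut. Draw two possibilities, one with a largely intact mutant and one with similar full-length bands and fragments in both lanes. The second is what to expect for the variant hMp84 in melanoma cells, although the evidence there is only qualitative.

2. Collect empty vector, wild type and mutant at matched times, keeping attached and floating cells separate because expressing cells may detach. Lyse parallel samples directly in denaturing buffer to exclude breakdown during extraction.

3. Calculate the cleaved fraction as fragments / (fragments + full-length protein), using band signals. Fragments that disappear in the mutant depend on the construct's activity. An unchanged fraction suggests other proteases, and a partial drop suggests both routes. Test substrate cleavage separately, since an active enzyme and an inactive one can give nearly identical lanes.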